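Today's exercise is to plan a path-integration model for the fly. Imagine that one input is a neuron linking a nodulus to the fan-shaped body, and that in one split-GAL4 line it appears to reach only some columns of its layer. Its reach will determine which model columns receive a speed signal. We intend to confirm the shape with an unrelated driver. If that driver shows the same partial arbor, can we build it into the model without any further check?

Yes. If an independent driver labels what is identifiably the same cell and reproduces the partial arbor, commit to it.

Why wouldn't another batch of brains from the first line do? Because those brains would share any distortion the line introduces. Partial fan-shaped body arbors do appear in at least one split-GAL4 line, and the report is that many cells there stop short although their types look complete elsewhere. Nobody has established why. The driver might be toxic, or the reporter might fail to fill intact branches. Whichever it is, you could end up denying speed input to columns that really receive it.

So here is the order of work. First, call the cell type putative, and write down the line and how many examples you have.

Second, look through the existing images for types known to span a layer. For single cells of those types, divide arbor width by layer width. Do this in your line and an unrelated one, with the same reporter and several brains from each. If they come up short in yours, your target may be underestimated. If they span the layer, a problem across the line is unlikely, but you have yet to confirm the target. If there are no such types, move on.

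Third, get that confirmation. Choose a driver in which you can recognize the cell, preferably using the same reporter and sharing neither hemidriver with the first. If none exists, turn to electron microscopy, remembering that one specimen tells you little about differences between flies. The answer may well be that the arbor is partial, as columnar arbors normally are.

While you wait, run one model with input to the observed columns and another with input across the layer, and trust only what they agree on. When the second driver reproduces the partial shape, retire the full-width model.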